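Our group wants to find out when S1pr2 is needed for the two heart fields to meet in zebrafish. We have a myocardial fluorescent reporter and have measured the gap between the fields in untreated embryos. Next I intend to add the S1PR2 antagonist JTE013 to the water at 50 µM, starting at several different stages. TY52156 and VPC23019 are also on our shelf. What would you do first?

First establish that something blocks zebrafish S1pr2, because mammalian specificity is an unreliable guide. Expect 50 µM JTE013 to resemble vehicle against S1pr2 overexpression, though evidence is limited and other timing might work. VPC23019 (50 µM) apparently inhibits S1pr2 alongside S1pr1, S1pr3a and S1pr5a, whereas TY52156 (100 µM) favors S1pr1 alone. Inject these four receptors' mRNAs individually into one-cell embryos, expose them to each drug or vehicle between 5.5 and 24 hours, and score the proportion malformed. Run your time course only with a treatment that selectively rescues S1pr2. If none does, use genetics.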